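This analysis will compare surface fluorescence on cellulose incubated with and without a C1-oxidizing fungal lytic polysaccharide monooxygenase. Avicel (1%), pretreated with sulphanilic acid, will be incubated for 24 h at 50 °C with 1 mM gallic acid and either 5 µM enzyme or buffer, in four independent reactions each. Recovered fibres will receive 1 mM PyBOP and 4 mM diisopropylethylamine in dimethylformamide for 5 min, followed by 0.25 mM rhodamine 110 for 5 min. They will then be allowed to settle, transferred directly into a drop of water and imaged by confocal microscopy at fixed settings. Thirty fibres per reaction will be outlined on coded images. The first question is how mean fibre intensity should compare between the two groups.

In principle, C1 oxidation creates new carboxyl groups, PyBOP activates them, and rhodamine attaches, making the treated fibres brighter. If I imagine that failing despite matched reactions and coded images, I end up at the transfer step. Nothing washes away the unreacted dye.

The settled fibres will carry 0.25 mM rhodamine 110 in their pores and surrounding liquid. Even a ten- to hundredfold dilution in the drop leaves roughly 2.5 to 25 µM of a very bright fluorophore, with more retained on the cellulose. Confocal sectioning rejects out-of-focus light, but cannot distinguish free or adsorbed dye from coupled dye within a fibre outline. The specific signal would have to rival that background, yet it comes from sparse surface groups reacting for five minutes with a weakly nucleophilic amine. Acylation also dims rhodamine 110, so the unreacted molecules are the brighter ones.

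Carboxyl groups that escaped blocking worry me less, since they should add a similar baseline to both groups, which the buffer control accounts for. That control also shares the carried-over dye, but it cannot recover a small difference buried in a large, variable background.

As written, I expect both groups to be bright with similar mean intensities, and any difference to be unreliable, even if the enzyme works well. I would wash repeatedly with dimethylformamide and then water until the washes stop fluorescing, and include enzyme-treated fibres without PyBOP to check for noncovalent retention. After that, the oxidized fibres should be brighter than the buffer controls.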